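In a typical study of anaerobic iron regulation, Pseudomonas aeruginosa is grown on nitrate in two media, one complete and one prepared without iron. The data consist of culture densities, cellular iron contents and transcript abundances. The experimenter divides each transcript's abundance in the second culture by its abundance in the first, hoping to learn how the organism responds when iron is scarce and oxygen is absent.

Consider what must happen for that ratio to rise. A cell must sense a shortage, and it must retain enough metabolic capacity to make new RNA. Poor growth and low iron content cannot establish the second condition.

Nitrate respiration depends on iron-rich enzymes, so removing iron may remove the capacity to respond. This explanation is unproven, but it fits the way omission nearly arrests growth while leaving PrrF and pvdS ratios near one. It also implies that pre-starving the cells will not help.

What is needed is iron that is difficult, but possible, to obtain. The Fe(II)-binding protein calprotectin appears to provide this, permitting growth with induction of one to two orders of magnitude. The procedure follows from there.

First, both cultures need a full supply, so use 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of nickel and copper. Tight binding requires 1 mM calcium.

Second, the protein must be the only difference. Transfer it into 20 mM Tris, 100 mM NaCl, pH 8.0, and compute molar heterodimer concentration as A280/18,450 at a 1 cm path. One culture receives 10 µM, and the other receives matching buffer.

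Third, cells must begin healthy and stay anoxic. Dilute a metal-replete preculture to OD600 0.05 in oxygen-purged, stoppered, acid-washed glass, and sample after roughly 8 hours at 37°C.

Fourth, test both original conditions by requiring ongoing growth alongside increased PrrF, feoB and phuR. Cellular iron, pyoverdine, pvdA and antR cannot substitute. Higher nirS or hemN than in aerated cells confirms anaerobiosis.

Finally, since calprotectin also sequesters zinc, manganese and nickel, follow znuA and mntH2 for effects beyond iron.

The evidence is narrow and varies between laboratories. Test the argument in your system at 0, 10 and 20 µM, keeping the lowest dose at which PrrF and viable counts both increase.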